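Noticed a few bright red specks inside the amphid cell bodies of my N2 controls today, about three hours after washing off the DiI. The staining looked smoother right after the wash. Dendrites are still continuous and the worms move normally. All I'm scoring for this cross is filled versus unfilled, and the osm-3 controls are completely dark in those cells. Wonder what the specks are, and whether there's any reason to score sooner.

The specks are most likely DiI that has been taken into endosomes and lysosomes. The dye stays in membranes, so as the neuron turns those over, an initially smooth stain collects into bright spots in the cell body. That's ordinary three hours after a wash, and with continuous dendrites and normal movement I have no reason to suspect damage.

There's no need to score sooner. A speckled cell still had to take up the dye, so it counts as filled. The dark osm-3 cells show that the signal depends on normal filling and argue against autofluorescence. The difference should stay obvious for many hours, and usually into the next day.

I'll carry on calling a worm filled when there's clear dye in the amphid cell bodies, smooth or speckled, ideally with a dendrite I can follow toward the nose. Dye in the pharyngeal lumen or gut, or stuck to the cuticle, doesn't count. Waiting actually helps here, since an hour or so on food clears much of the swallowed dye. Staining N2 and osm-3 alongside each batch and scoring them at about the same time as the cross will cover any variation between days.

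If an animal is faint or ambiguous, I can check both sides of the head at higher magnification or restain it. For dark animals I want to keep, it's worth singling them and staining their progeny, since an occasional wild-type worm simply misses the dye. I'd only move things earlier if I wanted smooth cell outlines for a picture, in which case I'd image within about an hour of the wash.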